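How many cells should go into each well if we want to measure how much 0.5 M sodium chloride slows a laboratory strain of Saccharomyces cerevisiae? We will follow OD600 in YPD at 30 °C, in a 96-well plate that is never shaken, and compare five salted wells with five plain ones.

Each curve begins with N founders, whose count varies by a fraction 1/√N. A thousand would thus seem to promise agreement within about 3%.

However, the reader measures what those founders grow into. In undisturbed YPD, sparse yeast becomes scattered microcolonies, and replicate curves disagree. More plentiful founders become a smooth lawn, and the curves overlay. Counting precision therefore cannot set the inoculum.

Measure a log-phase culture in a standard spectrophotometer, and start all ten wells at a final OD600 of about 0.01, with 200 µL in each.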